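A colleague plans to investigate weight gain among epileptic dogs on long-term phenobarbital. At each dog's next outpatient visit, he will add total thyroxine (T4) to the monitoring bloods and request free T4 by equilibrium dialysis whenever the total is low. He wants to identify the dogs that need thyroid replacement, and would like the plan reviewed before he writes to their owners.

Most clinicians would begin by treating the dogs that are low on both tests, trusting dialysis to see past other influences. Yet in acutely ill, hospitalised dogs with low total T4, dialysis can read low despite a sound thyroid. The share testing normal varies by laboratory, reportedly from around two fifths to nearly all.

Those proportions cannot be transferred to stable epileptic outpatients, but they are a reason to check. Phenobarbital can itself lower both hormone measurements and increase appetite, so the plan could commit dogs to unnecessary treatment for life. I recommend these changes.

1. Record a low free T4 as unresolved. This is the most important amendment.
2. Ask the laboratory how often free T4 is normal in phenobarbital-treated dogs with low total T4 whose thyroids later proved healthy. A figure that includes dogs with normal total T4 may flatter the test, and those dogs would never reach dialysis under this plan.
3. If no figure exists, collect the initial results of about 20 such dogs. Follow them whatever their free T4 shows, and establish thyroid status from other evidence.
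4. If almost all were normal, keep free T4 as a way to avoid mistaken diagnoses, while still confirming lows. If many were low, let a low value count for little.
5. For any dog sampled during an acute hospital stay, repeat the tests when it is well, two to four weeks after it goes home.

Waiting helps only when the disturbance passes, and these dogs will still be taking phenobarbital next month. It should not be stopped merely to clarify a blood test. Confirmation will need the wider clinical picture, thyroid-stimulating hormone and, in doubtful cases, specialist advice.

I support the sampling, provided that dogs with two low results go on to further assessment before anyone prescribes.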